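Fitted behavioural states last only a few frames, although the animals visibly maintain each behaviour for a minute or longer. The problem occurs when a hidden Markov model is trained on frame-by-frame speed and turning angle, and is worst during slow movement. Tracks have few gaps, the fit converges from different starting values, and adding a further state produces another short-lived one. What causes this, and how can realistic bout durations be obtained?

The likeliest cause is outliers meeting light-tailed emissions. With Gaussians, even after taking logs, one extreme frame can favour another state enough to force a switch, and extra states absorb more outliers. Turning angle makes this worse, becoming erratic when steps are smaller than the centroid jitter. Stride cycles and brief pauses can also split a bout.

I would work in this order:

1. Measure jitter on a motionless animal and overlay decoded states on a few clips. Switching during stillness indicates noise, whereas rhythmic switching indicates gait.
2. Use Student's t emissions with five degrees of freedom and a covariance shared across states, limiting each frame's influence.
3. Fix the switching probability at the frame interval divided by τ while fitting. Start with τ = 300 seconds and increase it if needed. It sets the evidence required to switch and can far exceed bout length. Report it, since durations depend on it.
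4. Replace angle with a reversal flag (successive velocities more than 90 degrees apart). Try adding acceleration, whose correlation with speed helps identify dwelling in worms.
5. If flicker persists, use net displacement over non-overlapping windows, starting at one to two seconds and aiming for slow steps several times the jitter. Avoid heavy rolling averages, which add autocorrelation. An autoregressive HMM is better for smoothly varying speed, and a hidden semi-Markov model allows explicit bout durations.

Decode with Viterbi and compare durations against hand-scored footage withheld from tuning. Refitting time-shuffled frames should largely abolish switching. Merging short bouts is an acceptable fallback, provided your conclusions survive different cutoffs.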